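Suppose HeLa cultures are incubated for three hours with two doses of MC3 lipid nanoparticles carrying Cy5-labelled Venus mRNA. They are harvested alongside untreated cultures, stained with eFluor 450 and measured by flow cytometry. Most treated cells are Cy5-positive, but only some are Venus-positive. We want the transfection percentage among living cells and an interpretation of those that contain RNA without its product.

A quick analysis could understate transfection and blame endosomal escape for cells that are dying. Particles can damage a subset that retains near-normal Cy5 signal, makes almost no Venus and shifts to lower forward scatter. Propidium iodide (PI) and Annexin V identify essentially all of it, while eFluor 450 may remove only half.

Let d be the damaged fraction of singlets, and e the fraction of singlets the dye removes, assuming these are all damaged. The gate retains 1 − e, including d − e damaged cells. Its contamination is therefore h = (d − e)/(1 − e).

If healthy cells express with frequency p and damaged cells never do, we observe p(1 − h). For illustration, d = 0.30 and e = 0.15 give h ≈ 0.18, so the answer is nearly a fifth too low. Those same contaminants look like uptake without expression. The dye cannot supply d, which leads to these steps.

1. Remove debris and doublets. Compare treated and untreated scatter, and draw separate main and low-forward-scatter gates.
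2. Stain unfixed cells with 5 µg/mL PI and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes at room temperature, away from light. Dilute in binding buffer and acquire unwashed. If colours conflict, use parallel wells with unlabelled particles and non-fluorescent cargo.
3. Call cells live only when they are in the main gate and stain-negative. Trust eFluor 450 alone only after it matches these stains on particle-treated cells, since heat-killed controls cannot validate it.
4. Make the decisive check by back-gating Cy5-positive, Venus-negative events onto scatter. Shifted, stained events are damaged. Healthy ones may reflect delay or poor escape.
5. Report frequency, uptake, expression and absolute counts for both populations at each dose and time, because cell loss can resemble recovery.

The dye mismatch is documented only in HeLa at 1:2,500, and whether damaged cells fail at escape or translation is unknown. With unchanged scatter and agreeing stains, ordinary gating is enough.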